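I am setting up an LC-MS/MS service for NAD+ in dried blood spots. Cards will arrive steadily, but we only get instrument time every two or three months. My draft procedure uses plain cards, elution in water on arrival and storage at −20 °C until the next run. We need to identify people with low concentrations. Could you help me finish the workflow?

The most valuable change is to inactivate enzymes before anything enters the freezer. Although NAD+ declines on paper, frozen aqueous eluates can climb to between one and a half and almost three times their starting level, probably through residual enzyme activity. Your draft could pass the very people you hope to find.

1. Buy guanidinium-coated cards, which block this increase. Refrigerate them after spotting and process them soon, since a month in the fridge still costs about a fifth.
2. Elute with water containing labelled internal standard.
3. Unless you are injecting at once, immediately bring the eluate to 67% acetonitrile by adding two volumes. This also stops the increase if you must use plain cards. Doing it after storage is too late.
4. Test card and extract holding times separately with several donors, some low in NAD+. Require 100 × stored / initial to fall between 85 and 115%.
5. Compare the complete procedure with paired, immediately extracted blood near your cutoff.

The supporting evidence is limited, so complete those checks before accepting samples.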